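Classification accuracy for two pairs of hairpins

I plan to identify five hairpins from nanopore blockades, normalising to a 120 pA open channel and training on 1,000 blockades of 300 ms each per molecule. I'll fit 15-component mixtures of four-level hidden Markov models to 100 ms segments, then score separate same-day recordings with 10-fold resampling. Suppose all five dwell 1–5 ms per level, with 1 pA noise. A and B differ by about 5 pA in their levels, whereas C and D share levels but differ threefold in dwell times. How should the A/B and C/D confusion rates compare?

Both pairs should be confused only rarely, probably around a percent or less under these conditions. Any difference should favour A/B, but it may be too small to measure.

A and B are separated by about five times the noise. Each segment supplies many current measurements, so their fitted levels should distinguish them almost perfectly, and normalising to the open channel helps keep those levels comparable between recordings.

C and D have to be distinguished by their kinetics, which the hidden Markov models capture in their transition probabilities. That raises the question of whether 100 ms contains enough toggling. At 1–5 ms per level, it holds roughly 20–100 dwells. Even at the slow end, with mean dwells of about 1.7 and 5 ms, the classifier is comparing about 60 transitions with about 20. For approximately exponential dwells, those counts fluctuate by roughly 8 and 4.5, so a boundary near 37 lies about three or more standard deviations from each mean. That corresponds to an idealised error of the order of 0.1%. The window would become limiting if dwells lasted tens of milliseconds or the rates were much closer, and neither applies here.

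Training on 300 seconds of signal per molecule also provides tens of thousands of transitions or more to fit those rates. The 100 ms segments are adequate, and the confusion matrix should be nearly diagonal for both pairs.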